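Hydrogel microneedles are meant to carry a drug through skin from a liquid reservoir. I read that an array held by a loose weight can lift out during the test. Cut off from the skin's water, the needles never swell, and the drug seems unable to cross.

My general note is that something placed correctly may not stay there once liquid arrives, though the analysis assumes it has.

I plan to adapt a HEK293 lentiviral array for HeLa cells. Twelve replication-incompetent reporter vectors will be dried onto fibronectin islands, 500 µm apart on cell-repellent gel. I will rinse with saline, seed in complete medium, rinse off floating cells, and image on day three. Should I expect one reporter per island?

Twice I would be running liquid over lightly held material, which can shift whatever the preparation put in place. My dried vector and newly settled cells correspond to the needles, and my print map to the assumption that they stayed in. But displaced needles deliver nothing, whereas displaced vector could deliver next door. I suspect I would get some mixed islands and credit their signals to the wrong reporter.

I can't clamp vector as one clamps needles, so I must disturb it less. With HEK293 cells, rinsing before seeding or after attachment can increase cross-contamination, while undisturbed vector stays largely put. That evidence is qualitative, and dislodgement is an untested explanation.

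I'll seed unrinsed dishes at about 40% confluence, leave them still for 30 minutes at room temperature, and incubate in the same medium. Since HeLa may differ, I'll compare rinsed dishes from the same print run, counting the fluorescent fraction on vector-free islands, and keep a rinse only if it does better.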